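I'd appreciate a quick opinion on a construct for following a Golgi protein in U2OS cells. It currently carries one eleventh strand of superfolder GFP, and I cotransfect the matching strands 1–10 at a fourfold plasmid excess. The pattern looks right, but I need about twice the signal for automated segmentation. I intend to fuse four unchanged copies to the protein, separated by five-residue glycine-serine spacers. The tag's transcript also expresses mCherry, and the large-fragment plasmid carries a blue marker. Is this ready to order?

Yes, order it as drawn. Repeats need trimming and screening when the strand performs poorly in tandem, as mNeonGreen3A's does, probably through self-association. Yours comes from superfolder GFP, whose native strand repeats well, so expect roughly double or triple the signal. Transfect the one-copy and four-copy constructs with equal total DNA and your usual partner excess. Among blue cells, take the median green-to-mCherry ratio for each, then divide the four-copy value by the one-copy value. Confirm that bright cells show normal Golgi labeling without aggregates, and proceed to segmentation.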